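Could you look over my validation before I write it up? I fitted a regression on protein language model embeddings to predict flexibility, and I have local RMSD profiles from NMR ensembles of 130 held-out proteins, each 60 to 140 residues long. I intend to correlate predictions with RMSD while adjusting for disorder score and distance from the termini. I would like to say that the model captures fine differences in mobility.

A mere loop detector could pass that test, because loops vary more than helices and strands even in ordered interiors. Let a different comparison decide your claim.

Run PSIPRED and code helix as 1, strand as 2 and coil as 3. Within each protein, compute Spearman correlations with RMSD for this code and for your model, averaging tied ranks. Claim added skill only if the paired differences favor your model in a Wilcoxon signed-rank test. For perspective, score CABSflex too. Even given the structure, expect only about 0.7.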